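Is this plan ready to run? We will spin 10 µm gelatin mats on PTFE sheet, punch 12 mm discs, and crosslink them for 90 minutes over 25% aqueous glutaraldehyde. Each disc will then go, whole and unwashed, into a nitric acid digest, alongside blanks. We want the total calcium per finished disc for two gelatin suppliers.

Best answer: You are putting a fine, water-sensitive structure into damp air before it has been fixed. Such structures can soften and run together, and bare gelatin fibers sometimes end up as a film. People who need the pores spin the gelatin onto a thick mat of polyvinylpyrrolidone (PVP) fibers, which probably takes up moisture, and dissolve that backing after crosslinking.

For fusion to mislead you, though, your measurement would have to depend on shape. You are digesting the entire disc, and merging fibers neither adds calcium nor removes it. Even a completely fused disc gives the same answer. Run it as written, with bare mats, and subtract your blanks as usual.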